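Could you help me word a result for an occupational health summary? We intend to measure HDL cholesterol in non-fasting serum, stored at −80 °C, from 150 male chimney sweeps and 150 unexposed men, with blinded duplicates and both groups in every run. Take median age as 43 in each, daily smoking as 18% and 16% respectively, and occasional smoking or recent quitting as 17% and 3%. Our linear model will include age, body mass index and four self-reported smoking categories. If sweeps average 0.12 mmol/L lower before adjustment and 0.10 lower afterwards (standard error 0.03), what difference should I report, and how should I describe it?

HDL cholesterol changes little after meals and keeps well at −80 °C, and putting both groups in every run prevents assay drift from becoming a group difference. Your model then compares men of the same age, body mass index and smoking category, so its coefficient is the figure to report.

Smoking does lower HDL, and self-reported categories capture it imperfectly, so could leftover smoking differences explain the gap? Daily smoking is almost equal, and the main imbalance is 14 percentage points in occasional smokers and recent quitters. Even giving those men the full effect of daily smoking, roughly 0.1 to 0.15 mmol/L, would shift the group mean by only about 0.01 to 0.02 mmol/L. That fits the small change you see on adjustment, and whatever the model misses should be smaller still. You can keep the smokers in.

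Report 0.10 mmol/L lower, with a 95% confidence interval of 0.04 to 0.16. I would write:

“Mean HDL cholesterol was 0.10 mmol/L lower in chimney sweeps than in unexposed men (95% CI 0.04 to 0.16; p ≈ 0.001), after adjustment for age, body mass index and smoking. The unadjusted difference was 0.12 mmol/L. In this cross-sectional comparison, working as a sweep was associated with modestly lower HDL cholesterol.”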